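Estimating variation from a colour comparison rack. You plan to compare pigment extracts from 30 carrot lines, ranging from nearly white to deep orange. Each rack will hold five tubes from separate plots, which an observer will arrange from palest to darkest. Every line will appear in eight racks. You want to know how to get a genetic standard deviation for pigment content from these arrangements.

Read the tubes in a spectrophotometer, or greatly increase the independent plots per line. Take 30 as a starting point if the genetic standard deviation (SD) is less than twice the residual SD. For a wider spread, which your colours suggest, be ready to exceed 100.

The tempting shortcut is to fit line means to the eight arrangements and combine them according to precision. From a ratio of about two, so little replication tends to produce an undersized SD and sometimes no fit at all, however sensible the colour order looks. Exchanging Thurstonian and Plackett-Luce models does not repair this.

That behaviour is documented for simulated farm trials with three entries per ranking, so racks of five need their own test. Choose several true SDs, including some much larger than you expect, and simulate your racks 30 or more times for each. Process both the pigment values and their orderings, keeping count of failures.

Two accurate results with few failures clear the design. Two inaccurate results call for a new design or analysis. If the trouble is confined to orderings, add plots or switch to absorbance readings.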